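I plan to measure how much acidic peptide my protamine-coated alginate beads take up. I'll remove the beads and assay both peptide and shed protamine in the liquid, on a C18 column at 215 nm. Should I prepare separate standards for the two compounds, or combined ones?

Separate standards would send your peptide across a large surface without the company it has in your samples. Supposedly inert surfaces hold molecules through many weak contacts. In single-molecule microscopy, labelled protein clinging to the observation well can even pass for real binding.

If your instrument keeps more peptide from standards than from samples, you'll overestimate what is free and underestimate uptake. That's only a suspicion for your peptide, but an acidic one can linger in reversed-phase HPLC and emerge in the next run, even with strong gradients. Protamine can reduce this, possibly by ion pairing.

So combine them, and supplement the samples too. Add 10 µL of 1.5 mg/mL protamine to 190 µL of every standard and bead-free sample, treating that 75 µg/mL as a starting level and calibrating both compounds against pre-spike concentrations with a fitted intercept, so that added protamine isn't counted as shed. Confirm clear mixtures and separate peaks, then follow your top standard with a protamine-only blank, which should show negligible peptide.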